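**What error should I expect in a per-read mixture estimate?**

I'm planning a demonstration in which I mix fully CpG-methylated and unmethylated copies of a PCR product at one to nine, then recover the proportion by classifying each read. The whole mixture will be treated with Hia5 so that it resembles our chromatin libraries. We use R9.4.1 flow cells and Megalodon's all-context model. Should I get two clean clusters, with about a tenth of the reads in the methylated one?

**Best answer**

Don't expect a trustworthy split. Hia5 adds 6mA, which shifts the pore current, and on amplified DNA labelled this way that model's single-read CpG calls are not much better than chance. Your clusters and your proportion would both be built on those calls. Nanopolish and nanoHiMe lose little on such DNA, so expect accuracy only slightly below normal from them. Run either one, count log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leave the rest uncalled, and classify your reads from that output.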